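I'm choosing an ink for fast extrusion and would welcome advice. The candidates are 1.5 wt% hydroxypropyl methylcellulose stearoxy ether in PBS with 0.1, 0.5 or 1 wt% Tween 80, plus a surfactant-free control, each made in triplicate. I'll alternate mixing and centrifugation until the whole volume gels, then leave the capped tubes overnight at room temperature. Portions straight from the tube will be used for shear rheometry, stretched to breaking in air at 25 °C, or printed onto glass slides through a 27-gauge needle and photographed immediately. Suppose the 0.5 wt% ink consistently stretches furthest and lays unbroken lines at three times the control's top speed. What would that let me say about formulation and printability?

You could say that 0.5 wt% Tween 80 is the best of your four formulations for fast extrusion, tripling the speed at which continuous lines can be laid under these conditions, and that this gain goes with greater stretchability.

The link makes physical sense. The polymer's stearyl groups associate into temporary junctions, and surfactant changes their number and lifetime by forming mixed micelles with them. A moderate amount can let the network rearrange under strain without snapping, while an excess separates the stearyl groups into different micelles and weakens it. When the nozzle travels faster than ink leaves it, the filament is drawn out, so an ink that tolerates more extension should stay continuous at higher speeds. Your rheometry will help show whether changes in viscosity and relaxation time fit that explanation.

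Tween 80 is not covalently bound and could diffuse out in a bath, but your samples go from capped tubes into air or onto glass. Since the whole volume gels, there is no surrounding liquid to lose it to, and you can attribute the differences to the compositions you prepared.

I would choose the 0.5 wt% ink and report breaking strain and maximum continuous speed across the three batches, along with line width and the pressure or flow setting. The exact optimum may lie somewhat either side of 0.5 wt%.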